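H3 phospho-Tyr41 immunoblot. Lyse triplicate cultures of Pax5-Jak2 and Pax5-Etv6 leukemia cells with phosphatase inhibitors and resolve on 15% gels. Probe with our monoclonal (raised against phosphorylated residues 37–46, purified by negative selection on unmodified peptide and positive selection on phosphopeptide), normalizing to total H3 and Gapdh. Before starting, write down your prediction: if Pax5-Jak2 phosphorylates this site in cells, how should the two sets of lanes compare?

The antibody has to distinguish phospho-Tyr41 from a probably large excess of unmodified H3, since binding to the sequence alone would turn this into a second total H3 blot. The purification addresses that directly: antibody that binds unmodified peptide appreciably is removed, and what is kept binds the phosphopeptide. Because it is monoclonal, there is also no separate population of sequence-binding antibodies to carry over. Any weak residual binding would add similar background to both sets of lanes at equal H3 loading, narrowing a real difference without creating one. It is therefore reasonable to read the signal as phosphorylation.

Prediction: the band at about 17 kDa should be stronger in the Pax5-Jak2 lanes than in the Pax5-Etv6 lanes across the three cultures, while total H3 and Gapdh remain comparable. Pax5-Etv6 has no kinase domain, although its lanes may show a basal band from endogenous kinases, including Jak2. Record the phospho-Tyr41 to total H3 ratio for each culture from unsaturated exposures, and expect a higher mean for Pax5-Jak2.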